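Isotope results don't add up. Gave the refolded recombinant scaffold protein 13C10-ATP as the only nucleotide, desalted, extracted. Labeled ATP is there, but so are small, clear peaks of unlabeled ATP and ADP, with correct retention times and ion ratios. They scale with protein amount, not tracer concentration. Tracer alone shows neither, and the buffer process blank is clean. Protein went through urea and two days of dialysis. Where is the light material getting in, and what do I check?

The light nucleotide most likely came in with the protein, carried over from the expression host. Scaling with protein, with clean tracer and process blanks, points squarely at the prep. Urea and dialysis can leave nucleotide behind if some protein stays folded or aggregated, or rebinds it during refolding.

Extract the protein with no tracer, alongside an equal volume of final dialysate, and calculate moles of ATP plus ADP per mole of protein. Similar concentrations in both would mean incomplete dialysis, so add buffer changes. Enrichment in the protein means it's bound. Substantial occupancy suggests the scaffold itself, whereas a percent or so could also be a copurifying ATPase such as DnaK. Look near 70 kDa on a heavily loaded gel, and see whether nucleotide follows the scaffold, aggregates or a contaminant by size exclusion.

To remove it, try washing immobilized protein or running gel filtration in 6 M guanidinium chloride before refolding, then extract again. If it persists, run a no-tracer control for each prep and report light and heavy separately, since labeled ATP alone may underestimate binding capacity. A tracer time course will show whether the light pool exchanges.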